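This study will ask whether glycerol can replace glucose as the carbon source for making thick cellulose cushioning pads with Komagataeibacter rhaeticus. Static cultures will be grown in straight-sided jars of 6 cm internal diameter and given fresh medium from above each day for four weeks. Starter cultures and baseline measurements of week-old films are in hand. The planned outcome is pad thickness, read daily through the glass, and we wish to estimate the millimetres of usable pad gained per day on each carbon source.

Thickness readings in fed cultures arise either from one pellicle growing upward or from separate sheets accumulating. A floating pellicle becomes heavier until even a 1 mm feed submerges it, and another forms above. Fitting a slope to height alone could therefore count loose sheets as usable pad.

All comparison jars will contain woven stainless steel mesh, fixed rigidly and level at the initial meniscus, to anchor the first pellicle. Once it forms, each jar will receive 2.8 mL daily, calculated as 0.1 times the area in square centimetres.

The starting aperture will be 1 mm, since cellulose fails to enter openings near 0.2 mm and harvest losses rise at 2 mm. This guidance is qualitative and comes from another species. We will first check apertures and feeds on either side in both media, scoring attachment, delamination and residue on the mesh.

Every harvested pad will be washed and cut vertically. Bonded laminations will pass, and sliding sheets will fail. For each carbon source, we will report the failure fraction alongside thickness slopes fitted separately to each passing jar.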